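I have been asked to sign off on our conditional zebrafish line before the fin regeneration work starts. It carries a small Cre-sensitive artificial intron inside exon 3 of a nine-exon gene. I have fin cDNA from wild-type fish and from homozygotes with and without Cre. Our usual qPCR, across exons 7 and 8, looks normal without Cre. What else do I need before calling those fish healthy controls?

My assay would also count transcripts in which the cassette's donor joins exon 4, dropping the rest of exon 3. That can affect some transcripts before Cre and essentially all afterwards. Alleles differ and the frequency is unknown, so I must test ours.

I will quantify the native exon 3–4 junction beside 7–8 in every group, as 100 × 2^(−ΔΔCt) percent of wild type. A lower 3–4 value would suggest skipping. I will also count the bases at risk. If losing them preserves the frame, I want another insertion site.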